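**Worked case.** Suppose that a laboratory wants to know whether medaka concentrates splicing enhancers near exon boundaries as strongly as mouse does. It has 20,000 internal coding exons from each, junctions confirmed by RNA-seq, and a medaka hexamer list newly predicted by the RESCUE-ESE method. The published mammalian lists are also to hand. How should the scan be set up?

One of the available standards has been computed from a single group's data and never checked independently. Such a standard may reflect peculiarities of the input or the algorithm, and any comparison built on it assigns those peculiarities to the group.

The medaka list is in this position, and another fish gives grounds for suspicion. Zebrafish boundaries have nearly mammalian amino acid trends, yet the zebrafish list, mostly C-rich and A-poor, favours the residues avoided there. It probably understates enrichment. Whether the medaka list does likewise is unknown, but if so, the laboratory could wrongly announce weaker enrichment in medaka.

The list should therefore be tested before use. Separate the motifs shared with mammals from the rest, and compare each group's base composition with coding sequence and verified enhancers. Next, regress amino acid frequencies on distance over codons 2 to 34 at each exon end. Score each amino acid's representation in the hexamers against random sets drawn at genomic codon frequencies, and rank-correlate scores with slopes.

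Ordinary enhancer composition and a negative correlation support using the list. If it has unusual composition and a positive correlation, compare medaka's slopes with those of mouse. Only if they agree should both species be scanned with the human or shared motifs, after these pass the same test.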